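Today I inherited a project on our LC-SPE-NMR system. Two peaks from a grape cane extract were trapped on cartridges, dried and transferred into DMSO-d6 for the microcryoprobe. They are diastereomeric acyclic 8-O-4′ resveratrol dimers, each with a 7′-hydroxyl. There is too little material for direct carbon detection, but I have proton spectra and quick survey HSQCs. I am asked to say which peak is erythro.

Above all, I need C-7′ and C-8′ shifts precise enough to compare between the peaks. Erythro should have both about 0.5–1 ppm upfield of threo. A survey HSQC may blur that gap, so I will narrow the carbon window, watch for folding and add increments until I can distinguish a few tenths of a ppm. HMBC will confirm which carbon is which. Both tubes need the same temperature and referencing, with no leftover eluent.

It is tempting to rely on protons with so little sample. However, both isomers should show an H-7′/H-8′ splitting just above 6 Hz in DMSO, and a more sensitive probe cannot change that. An overnight ROESY would not distinguish them either.

Next I will trap fresh portions and elute with acetone-d6. There, the H-8′ doublet of my erythro candidate should measure a little under 6 Hz, against about 7 Hz for threo. This check has little evidence behind it, and any disagreement leaves my relative assignment tentative. I must also keep the two solvents' carbon shifts apart, since the solvent effect can exceed the isomer difference.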